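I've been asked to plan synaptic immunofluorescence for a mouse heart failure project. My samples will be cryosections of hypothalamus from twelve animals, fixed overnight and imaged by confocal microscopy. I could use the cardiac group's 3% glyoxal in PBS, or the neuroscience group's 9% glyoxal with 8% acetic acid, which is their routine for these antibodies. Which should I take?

Two groups with two recipes makes me ask whether I'd be moving a formulation away from the tissue it was proven on. When that happens, an accepted additive can become a liability. Heart is a case in point: even 0.8% acetic acid costs most of the N-cadherin contrast, and the stronger mixture shrinks the muscle too. The explanation is unknown, but plain 3% glyoxal, free of acid and ethanol, is the place to start there.

My sections, though, are brain, whatever the project's title. Acidified glyoxal works in brain, and these antibodies are already used with it. I would be keeping the recipe in its home tissue.

I'll take the neuroscience group's fixative, acid included, fix all twelve brains overnight, and follow their normal sectioning and staining procedure.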